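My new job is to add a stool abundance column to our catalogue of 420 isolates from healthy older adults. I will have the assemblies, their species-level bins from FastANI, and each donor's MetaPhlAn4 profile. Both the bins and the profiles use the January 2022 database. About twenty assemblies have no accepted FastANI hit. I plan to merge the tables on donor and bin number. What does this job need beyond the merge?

I need to know what MetaPhlAn4 calls these genomes. With this very database, it can consistently report members of one FastANI bin under another number. Most of my rows should be fine, but others could receive a false zero or a different bin's abundance. How often is unsettled. Markers and whole genomes may favour different neighbours, but I can check without knowing the cause.

The essential thing is to cover every bin, since a wrong abundance can look perfectly plausible. I'll draw four genomes at random per bin, or all if there are fewer, and add the twenty unplaced assemblies. I'll simulate tenfold coverage with ART (`-ss HS25`). Those amounts are only a first guess. Each read set gets its own run under the donors' version, database and settings.

If the numbers match, I'll keep them. If a bin unanimously returns another number, I'll switch the whole bin, accepting that I might miss a minority. Split bins get full profiling, a contamination check and individual decisions.

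The twenty take whatever label comes back, or leave the table if none does. Binned isolates invisible in their own reads get "unknown".

I can't promise better downstream results, and new labels won't prove species identity. I'll keep both columns and merge on donor and profiler label.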